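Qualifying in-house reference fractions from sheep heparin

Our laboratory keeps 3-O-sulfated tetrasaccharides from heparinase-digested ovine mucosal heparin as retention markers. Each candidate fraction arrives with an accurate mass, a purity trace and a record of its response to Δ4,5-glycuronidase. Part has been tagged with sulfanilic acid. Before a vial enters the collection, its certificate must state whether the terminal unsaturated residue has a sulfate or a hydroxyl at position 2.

1. Base the certificate on Δ4,5 2-O-sulfatase. Glycuronidase cleavage supports a hydroxyl, but resistance settles nothing, because these fragments often go uncut in either form.

2. Bring 100 µL of tagged fraction to 500 µL with 5 mM sodium phosphate, pH 7.0. Add only the sulfatase, 20 milliunits, and hold for 24 hours at room temperature. Prepare untreated and known-positive tubes to reveal handling losses or inactive enzyme.

3. Monitor 265 nm and mass. Conversion with a 79.96 Da loss indicates the sulfate, provided retention also changes, since the ion source can strip sulfates too. An unaffected compound probably has the hydroxyl.

4. Investigate incomplete conversion, because the vial may contain coeluting isomers.

5. Acquire untagged diode-array spectra in one session with established examples of both forms. This gives independent evidence, as the 2-O-sulfated form peaks about 2 nm lower in the 232 nm region.

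6. Certify this position only when steps 3 and 5 agree. Otherwise label it tentative and seek NMR, because later assignments will inherit any error.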